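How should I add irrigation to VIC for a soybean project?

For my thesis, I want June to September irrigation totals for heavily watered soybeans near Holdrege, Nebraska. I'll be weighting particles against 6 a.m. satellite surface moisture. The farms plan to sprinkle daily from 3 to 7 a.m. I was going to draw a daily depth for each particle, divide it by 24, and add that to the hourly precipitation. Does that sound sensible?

Put each particle's water between 3 and 7 a.m. Divide its daily depth by four, apply that in each of those hours, and add nothing in the other twenty. Confirm the hours with the farms, along with any days off.

At 6 a.m., soil on that schedule is wetter than soil given the same depth over 24 hours. With your current design, the winning particles would therefore be those that overwater. In VIC simulations of this kind of Nebraska cropland, the seasonal figure ends up about half too high, and weekly correlation stays so good that nothing looks wrong. Matching the schedule typically brings the bias down to roughly 15% or less with satellite-like data.

Not every lab gets the same result, so check the size in your build with three forward runs. Use one total spread evenly, the same total from 3 to 7, and a larger total spread evenly. Average the moisture at your overpass times in each. The two even runs give S, the moisture difference divided by the irrigation difference. Provided the response is roughly linear, dividing by 24 would cost you an error of (morning moisture − even moisture at the same total)/S.

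Next, use windows of about 24 days. They pick up less bias from noise than 10-day windows, though they are no substitute for the right hours. Noise can still push the estimate up, especially if irrigation turns out to be less than about four times rainfall.

Also compare VIC with the satellite over similar rainfed ground. Offsets often exceed 0.01 cm³/cm³, which is enough here to move the total by more than a fifth.

If the farms confirm their hours, run the season on the four-hour schedule and report that total. If the hours turn out to be uncertain, run each plausible schedule and report the spread.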